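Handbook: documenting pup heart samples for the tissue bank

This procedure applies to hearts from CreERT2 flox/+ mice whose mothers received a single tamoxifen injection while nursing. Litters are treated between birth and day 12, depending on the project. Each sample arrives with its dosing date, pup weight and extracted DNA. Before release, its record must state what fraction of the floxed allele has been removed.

1. Measure the target locus for every dosing day. In kidney, measured deletion can drop far faster than growth predicts, and heart needs its own check.
2. Obtain the inside/outside copy ratio R for the floxed region by droplet digital PCR. Percent deletion is 200 × (1 − R/R0), where R0 is the wild-type ratio.
3. Confirm each age with a calibrated recombined-junction assay, because persistent excised circles mimic intact alleles.
4. Beyond week one, prepare for 1% deletion. Pool wells to 100 junction positives for about 10% counting error.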